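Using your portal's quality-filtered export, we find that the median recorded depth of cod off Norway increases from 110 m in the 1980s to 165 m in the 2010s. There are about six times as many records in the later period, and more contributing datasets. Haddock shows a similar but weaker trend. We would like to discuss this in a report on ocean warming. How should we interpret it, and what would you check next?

Treat this as a change in where cod were recorded, which does not yet show that cod moved deeper. With six times the records and more datasets, changed sampling is the likeliest explanation, and quality filtering does not correct for it. Haddock is caught in the same surveys, so its trend is not independent support.

I would check these in order:

- Split the records by dataset and compare only those spanning both periods. If the trend disappears, the mix of sources explains it.
- Plot the depths of all sampled stations, or of other bottom fish records. If these deepened similarly, effort moved.
- Compare within the same region, season and gear, counting each haul once. More Barents Sea coverage alone could deepen the median.
- Confirm that depth means the same thing throughout, and whether the filter removed more old or coastal records.
- See whether the filter drops records deeper than the gridded seafloor. Bottom trawls sit right at that cutoff, so it can remove a large share of shelf records, including sound ones. The loss varies and may not affect your trend, so count it by decade in the unfiltered export and recompute the medians with those records restored.

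If the shift survives, use standardised trawl surveys from the Institute of Marine Research, including zero catches, to estimate catch-weighted depth by year against bottom temperature. Account for fish size and abundance, since larger cod tend to live deeper and the Northeast Arctic stock was much larger in the 2010s.

For now, you could write: "Median recorded depth increased by 55 m, but sampling also changed substantially, so these data alone cannot establish a distribution shift or attribute it to warming."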